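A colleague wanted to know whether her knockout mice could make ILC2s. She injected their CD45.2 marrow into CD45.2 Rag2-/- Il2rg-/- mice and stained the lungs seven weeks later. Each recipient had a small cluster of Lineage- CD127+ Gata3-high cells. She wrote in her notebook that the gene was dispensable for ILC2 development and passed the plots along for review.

That conclusion is premature. These hosts can retain their own Lineage- CD127+ lung cells, some Gata3-high, and CD45.2 cannot separate them from her graft. They could make up her whole cluster, concealing a complete block. Because the host cells lack ST2 and CD25, she should repeat the stain and require both markers. That gate should be essentially empty in identically conditioned, untransplanted hosts and populated in wild-type recipients. Only counts clearly above background support donor ILC2s. Evidence for this background is limited and some labs see none, so she must check her own colony.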